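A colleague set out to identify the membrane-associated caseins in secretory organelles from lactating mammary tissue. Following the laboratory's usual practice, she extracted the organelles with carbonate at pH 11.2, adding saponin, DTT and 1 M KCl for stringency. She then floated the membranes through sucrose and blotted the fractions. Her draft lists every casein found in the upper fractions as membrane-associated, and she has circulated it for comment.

The draft probably overstates membrane association. An extraction has to disperse the aggregated contents of these organelles as well as open them, and even fortified carbonate leaves some β-casein and soluble protein disulfide isomerase (PDI) behind. This residue is small, but part of it floats and can get a protein misclassified. For now, she should say that the caseins remained with floating membranes, possibly through incomplete extraction.

The essential change is to use saponin in a buffer that dissociates casein micelles. She should repeat the work at 4°C with protease inhibitors.

1. Dilute 100 µg of organelle protein five- to tenfold to 250 µl in 25 mM HEPES-KOH pH 7.4, 150 mM NaCl, 20 mM EDTA, 5 mM DTT, 0.3% (v/v) Tween 20 and 0.1% (w/v) saponin. Do not increase the Tween, since 1% removes some bound αs1-casein.
2. After 30 minutes, spin at 110,000 g for one hour and save the supernatant.
3. Wash the pellet in 10 mM HEPES pH 7.4 for 15 minutes and spin again.
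4. Resuspend it in 0.5 ml of 25 mM HEPES-KOH pH 7.4, 150 mM NaCl and 2 mM EDTA.
5. Mix in 1.5 ml of 80% sucrose in the same buffer, then overlay with 2 ml of 40% and 0.5 ml of 10% sucrose. Conventional 5–40% gradients float these membranes poorly.
6. Spin at 35,000 g for 15 hours and take 1 ml fractions from the top. The first three hold the floating membranes.
7. Blot the supernatant, every fraction and the pellet beside an unpermeabilised control.

Calnexin should float and essentially all PDI should be in the supernatant. If PDI lingers, extraction is incomplete. In rat, she should expect some floating αs1-casein and no detectable β-casein in the gradient.

The buffer's advantage rests on qualitative rat blots, so other species or cargo need validation with these markers. A released protein might still bind weakly in vivo, and a retained one might be held by either lipid or another protein.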